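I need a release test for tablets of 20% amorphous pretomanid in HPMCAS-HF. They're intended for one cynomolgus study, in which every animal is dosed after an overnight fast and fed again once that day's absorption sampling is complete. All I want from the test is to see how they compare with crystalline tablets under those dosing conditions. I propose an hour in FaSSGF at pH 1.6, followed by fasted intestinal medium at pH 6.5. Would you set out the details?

Your two-stage test is suitable. This dispersion needs extra attention when it is given with food, as fed monkeys reportedly have an intestinal pH of 5–6 and its release falls to about crystalline solubility at pH 5.0–5.5. Meals also delay and tend to lower its exposure. Your animals are all dosed fasted, and that is the only condition you are assessing, so go ahead as proposed.

1. Measure crystalline solubility, Cs, in the final pH 6.5 medium. Stir excess crystals in it for 48 hours at 37 °C, ultracentrifuge and assay the supernatant.
2. Choose a drug amount and final volume that would give about twice Cs if everything dissolved. A load below Cs could never show supersaturation. Use the same amount for the dispersion and the crystalline tablets.
3. Place each tablet in FaSSGF at pH 1.6 and 37 °C for one hour. Set the paddles to 75 rpm, since vigorous stirring at 150 rpm can disguise slow release from tablets that gel.
4. Move to fasted intestinal medium at pH 6.5, carrying over both the dissolved drug and the remaining solids. Keep the temperature and stirring unchanged.
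5. Sample at intervals until the plateau is clear, separating undissolved material before measuring the dissolved concentration, C. Plot S = C/Cs for the intestinal stage. Values above 1 indicate supersaturation.
6. Look at the remaining solids by microscopy or X-ray diffraction as part of the normal workup. Crystals alone are no reason to reject the tablets, because a dispersion that crystallizes in gastric medium can still outperform crystalline drug in fasted animals.

Report how quickly each tablet releases, how high S rises and how long it stays there. If the dispersion shows the expected advantage over the crystalline tablets, proceed with the study.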